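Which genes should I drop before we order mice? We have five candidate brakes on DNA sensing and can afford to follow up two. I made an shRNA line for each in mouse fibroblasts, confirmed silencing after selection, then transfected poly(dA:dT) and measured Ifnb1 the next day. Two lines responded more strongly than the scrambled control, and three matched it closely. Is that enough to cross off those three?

**Best answer:** First run each target's primers on your stimulated cDNA. Poly(dA:dT) can bring a silenced transcript partly or fully back within 24 hours, even while its level in scrambled cells stays flat, so a real brake could look inert.

With ΔCq as target minus reference, calculate the fraction remaining, R = 2^−(ΔCq_knockdown − ΔCq_scrambled), separately for mock and stimulated cells. Evidence for such rebound is limited, so check each line. Wherever R climbs toward 1, keep the candidate and retest it by CRISPR knockout before choosing your mice.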